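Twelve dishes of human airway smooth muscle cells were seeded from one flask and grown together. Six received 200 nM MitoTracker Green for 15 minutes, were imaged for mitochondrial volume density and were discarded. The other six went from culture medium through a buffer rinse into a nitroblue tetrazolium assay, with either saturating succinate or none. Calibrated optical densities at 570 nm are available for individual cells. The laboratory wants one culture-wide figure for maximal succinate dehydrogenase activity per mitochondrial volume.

MitoTracker Green can lower this enzyme's activity when it is loaded into the cells that are subsequently assayed. Here the rates come from dishes that never received dye, so the ordinary calculation applies.

The enzyme oxidises succinate, and the released electrons reduce tetrazolium to formazan. By the Beer–Lambert law, optical density is OD = εcl, where ε is 26,478 M⁻¹ cm⁻¹, c is formazan concentration and l is path length in centimetres. Take l as the optical slice thickness, provided OD scales with it on your microscope.

Since ε and l are constant, concentration rises at the OD slope divided by εl. Fit the linear period for each cell, omitting its nucleus. Some colour forms without added substrate, so the enzyme's rate in moles per litre per minute is (slope with succinate − slope without)/(26,478 × l).

Mitochondria occupy only part of each cell, so divide the mean rate by the mean volume density from the stained dishes. This gives the requested population figure for capacity under assay conditions. State which label supplied the volumes when reporting it.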